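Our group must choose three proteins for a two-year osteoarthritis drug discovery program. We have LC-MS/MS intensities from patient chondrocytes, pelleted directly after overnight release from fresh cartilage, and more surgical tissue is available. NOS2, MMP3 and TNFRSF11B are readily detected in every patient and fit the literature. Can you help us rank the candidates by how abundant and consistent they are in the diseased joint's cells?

A ranking from this table could commit you to proteins whose abundance arose in the digestion tube. All three favorites rise when live chondrocytes are isolated, while proteins such as FOXO1 fall and could be overlooked. Consistency offers no protection, because every sample underwent the same treatment.

Rebuild the table before choosing. Ranking needs no viable cells, so treat newly dissected cartilage with 0.1% paraformaldehyde for 2 hours at 4°C ahead of digestion. Rinse with PBS, then use 0.1% pronase for 1 hour and 0.1% type I collagenase overnight, each at 37°C. You will still recover cells and have about 7,000 proteins to rank by LC-MS/MS. Rapid isolation under translation inhibitors would bring its own bias, since continuing degradation penalizes unstable candidates.

For several patients, also prepare matched tissue fixed after digestion. Flag candidates as sensitive to isolation if paired tests on log2 intensities show at least a 1.5-fold difference with Benjamini-Hochberg adjusted P below 0.05. They may still be good targets, but rank everything using the samples fixed first. Those only approximate the joint, so confirm finalists in tissue sections, especially surface or secreted proteins.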